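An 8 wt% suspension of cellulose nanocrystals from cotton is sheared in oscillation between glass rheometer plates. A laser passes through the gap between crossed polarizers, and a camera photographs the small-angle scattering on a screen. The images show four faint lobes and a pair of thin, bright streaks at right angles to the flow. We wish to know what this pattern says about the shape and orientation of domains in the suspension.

Domains stretched along the flow would give such streaks, but the plates and optics can give them too, even between crossed polarizers. Their source must be settled first.

Photograph the empty fixture with the same beam position, polarizers, exposure, and gain. Repeat at several rotations of the lower plate, and preferably the upper. Each rotation puts different glass in the beam, so one clean blank can mislead.

If any blank shows streaks, clean the optics or find a clear plate position, then remeasure. Mask remaining artifacts with fixed sectors sized from the blanks, treating those pixels as missing. Subtracting one blank is unreliable when streaks vary with plate angle.

Only then plot intensity against azimuth in a fixed ring outside the beam stop. Report lobe angles if all four peaks are reproducible, form pairs about 180° apart, and withstand modest changes in mask width. Otherwise, call them unresolved.

Leave streaks unmasked if they are absent from every blank, survive cleaning and reloading, and follow deformation reproducibly. They then indicate micron-scale structure, while nanocrystal alignment needs birefringence or X-ray evidence.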